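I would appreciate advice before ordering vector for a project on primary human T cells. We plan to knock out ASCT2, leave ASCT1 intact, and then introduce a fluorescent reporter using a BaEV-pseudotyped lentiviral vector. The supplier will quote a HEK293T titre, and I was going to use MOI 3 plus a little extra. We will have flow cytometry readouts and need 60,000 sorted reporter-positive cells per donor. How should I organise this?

Hold the large order, because your edit removes the receptor that the quoted titre mainly reflects. In HEK293T cells, BaEV entry through human ASCT1 is hundreds of times weaker than through ASCT2. That is known for alpharetroviral vectors with a truncated envelope tail and overexpressed, GFP-tagged receptors. It is not established for lentiviral vectors or native ASCT1 in T cells, so check for it here.

1. Decide whether you need BaEV entry. For delivery alone, start with VSV-G. It works without ASCT2, although it is not established as better in a direct comparison.

2. If you need BaEV, pilot one reporter stock at MOI 0.1, 1 and 3. Include edited T cells, unedited cells from that donor, the titration line and, ideally, ASCT1/ASCT2 double knockouts. Add mock and VSV-G controls.

3. On day 3, acquire at least 100,000 cells per sample. At unsaturated doses, calculate titre as cells exposed times positive fraction, divided by vector volume.

4. If titres are similar, dose from the edited cells' value. If VSV-G is also low, investigate cell health or a general block. If only BaEV is low, switch envelope or continue. This comparison sizes the shortfall without identifying its cause.

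5. Try spinoculating at MOI 3, at 1,200×g and 23 °C for 2 hours. In HEK293T cells this gives a several-fold gain and leaves most of the gap. Background rises too, so subtract the signal from identically treated double knockouts.

6. Estimate sort input as cells needed divided by the corrected fraction and by recovery. If the fraction were 0.2% and recovery 50%, you would need 60 million cells per donor. This is worth trying but is not an established remedy. You could also try sorting fewer, expanding them and rechecking reporter and receptor expression.

Do not replace the pilot with a fusion assay, since overexpressed human ASCT1 supports strong fusion despite poor vector entry. Order BaEV only if the measured fraction fits your donor material, vector budget and sorter time. Otherwise, go with VSV-G.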